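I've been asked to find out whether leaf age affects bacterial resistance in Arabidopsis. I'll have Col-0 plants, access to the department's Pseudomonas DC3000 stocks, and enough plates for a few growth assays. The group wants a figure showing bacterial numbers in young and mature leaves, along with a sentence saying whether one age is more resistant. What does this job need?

Most people would start with wild-type DC3000 and compare the two ages. But equal counts would leave my question open: wild type can grow similarly in both while a coronatine-deficient mutant grows more in young leaves. Labs don't all get that pattern, so I need to check it here.

I'll take both ages from the same plants and infiltrate the mutant and its parent separately at OD600 0.0002 in 10 mM MgCl₂. I'll count at day zero, correcting uneven delivery, and at 48 hours. Each strain gets a gap, young minus mature in mean log₁₀ CFU/cm², with a confidence interval. The age × strain interaction tests whether those gaps differ.

I mustn't claim a mechanism. Suppression of salicylic acid defenses and a growth ceiling are both only candidates.

If the mutant's gap is clearly bigger, both strains go in the figure. Clear, similar gaps mean wild type will do here. With neither, I'll write "no detectable difference" and show intervals. If those are too broad, I'll run both again.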